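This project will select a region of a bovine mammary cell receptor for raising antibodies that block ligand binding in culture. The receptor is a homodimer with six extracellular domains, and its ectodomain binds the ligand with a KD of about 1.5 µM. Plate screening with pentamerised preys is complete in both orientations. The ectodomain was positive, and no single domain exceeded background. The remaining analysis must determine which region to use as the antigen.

All six domains will be measured by surface plasmon resonance before any larger antigen is designed. Plate results will not be grounds for exclusion, because a homodimer's binding domain can fail that screen yet retain near-intact affinity on a sensor. The frequency of this is unknown.

Biotinylated domains and ectodomain will be captured at molar equivalence to 150 response units of tag-only reference. Newly gel-filtered ligand monomer will be injected at concentrations (C) of 0.15 to 15 µM.

The primary outcome will be KD relative to the ectodomain, obtained by fitting reference-subtracted plateaus to R = Rmax × C / (KD + C). Dissociation rates will also be compared. Fitted Rmax will be checked against capture × ligand mass / fragment mass. Duplicates must superimpose, and independent preparations must agree.

A domain with specific, saturable binding of comparable affinity will become the antigen, with no claim made about dimerisation. Negatives will be repeated at higher density with a matched reference. Only if all remain negative will work proceed to folding and oligomeric state checks, then adjacent pairs and forced dimers.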